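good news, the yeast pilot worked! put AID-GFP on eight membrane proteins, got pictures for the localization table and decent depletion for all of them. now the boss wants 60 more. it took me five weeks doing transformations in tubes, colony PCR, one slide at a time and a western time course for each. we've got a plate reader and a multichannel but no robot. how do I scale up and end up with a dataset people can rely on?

Nice! Move everything into 96-well format, in two batches, with an untagged parent and two pilot strains on every plate. Check that each tagged end is cytosolic and free of targeting signals, then order primers in plates. Do lithium acetate transformations into your TIR1 strain in deep wells, select on six-well agar plates, and keep two PCR-verified clones each, frozen immediately.

Image in concanavalin A-coated glass-bottom plates with fixed settings, scoring blind and confirming with organelle markers. AID-GFP can stall membrane proteins in the ER or Golgi even in healthy cells, so build and immunostain HA-only versions for the table, pilot included, starting with those compartments. Where they disagree, list both and provisionally favor HA.

Replace most westerns with GFP measurements at 0, 30, 60 and 120 minutes, alongside vehicle controls. Test the reader on your pilot eight first, since dim proteins will need microscopy or flow cytometry. Blot ambiguous strains and a random ten.

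Report three independent repeats, growth and all failures, distinguishing undetectable from depleted.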